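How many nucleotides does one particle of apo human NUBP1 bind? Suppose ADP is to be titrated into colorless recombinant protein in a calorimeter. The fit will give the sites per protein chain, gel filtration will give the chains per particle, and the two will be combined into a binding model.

Heats give sites per chain, n, so sites per particle equal n × m, where m counts chains. Essentially cluster-free NUBP1 can purify with m = 2, yet chelation gives m = 1 and cluster binding restores dimers. Using the purified size can therefore double the answer.

To establish m, incubate overnight at room temperature in 100 mM pyridine-2,6-dicarboxylic acid and 25 mM MOPS, pH 7.0. Size against untreated protein, a salt-matched mock and a folded mutant missing the shared cysteines. Remove chelator and confirm that cluster add-back restores dimer only with sulfide and those cysteines. If treatment and mutation both yield monomer, titrate the treated protein and use m = 1.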